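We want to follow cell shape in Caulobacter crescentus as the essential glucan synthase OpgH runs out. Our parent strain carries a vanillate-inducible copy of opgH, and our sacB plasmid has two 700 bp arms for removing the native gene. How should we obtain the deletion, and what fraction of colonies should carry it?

Most people would select on PYE with vanillate and expect half. But colonies must survive construction. If deletants survive at rate s relative to revertants, equal arms give a deletion fraction of s/(1+s). In PYE, s may approach zero, possibly because low osmolarity stresses the envelope, although finished strains grow normally there with inducer. Picking more colonies cannot raise s, so change the medium. Use M2G minimal medium with 0.5 mM vanillate at 30°C for recovery, integrant selection, outgrowth, sucrose counterselection and patching. Recovery frequencies are unreported, so estimate yours by PCR.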